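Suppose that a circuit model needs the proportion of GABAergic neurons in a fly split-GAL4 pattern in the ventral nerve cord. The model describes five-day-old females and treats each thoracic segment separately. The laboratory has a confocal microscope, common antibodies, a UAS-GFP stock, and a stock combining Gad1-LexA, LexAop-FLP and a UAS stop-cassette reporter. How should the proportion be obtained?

With these stocks, it would be natural to count the part in one kind of animal and the whole in another. Such a quotient is a proportion only if everything in the numerator also belongs to the denominator. Two labelling systems need not reveal the same cells, even when they share a component.

Here the numerator would come from the flip-out intersection, and the denominator from the parent with plain GFP. Any neuron seen only in the intersection would raise the apparent GABAergic share, giving the model too much inhibition.

Flip-out intersections can apparently label many cells outside the counted parent pattern, so that the transmitter "subsets" total nearly twice the parent. The evidence is limited and the cause unknown, so no correction factor is available. Instead, cross the split-GAL4 to UAS-GFP and stain those nerve cords for GABA. For each animal and segment, divide the number of cells positive for both GFP and GABA by the number of all GFP-positive cells. Give the model the mean and spread of these fractions.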